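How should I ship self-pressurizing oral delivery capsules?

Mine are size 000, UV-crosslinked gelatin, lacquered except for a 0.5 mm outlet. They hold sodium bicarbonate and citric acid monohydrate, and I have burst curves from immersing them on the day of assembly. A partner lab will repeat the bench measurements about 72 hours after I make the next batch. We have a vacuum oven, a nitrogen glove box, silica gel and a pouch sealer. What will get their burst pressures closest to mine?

Burst pressure in these capsules depends on how quickly gas builds, probably because the immersed outlet is losing strength the whole time. The lacquer admits little water, so the water in the monohydrate helps set that speed. Remove it in your oven and you may keep less than half your pressure.

Use the glove box instead, at 15–19% relative humidity. Load about 420 mg per capsule of 1.2 parts bicarbonate to one part undried acid by mass. Close the seam with UV-curing glue and heat-seal the capsules in foil containing that same air. Ship at room temperature without silica gel, since cold and desiccant make shells brittle. Your partners should see similar pressure, though later bursts.

Only if timing must match too should you also vacuum-dry the acid, at 55 °C for three nights. Then use water-permeable polyurethane beside the powder, cover body and outlet with enteric polymer, and allow 30 minutes in simulated gastric fluid before intestinal fluid.

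This rests on little data, so first test five fresh capsules against five held for 72 hours.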